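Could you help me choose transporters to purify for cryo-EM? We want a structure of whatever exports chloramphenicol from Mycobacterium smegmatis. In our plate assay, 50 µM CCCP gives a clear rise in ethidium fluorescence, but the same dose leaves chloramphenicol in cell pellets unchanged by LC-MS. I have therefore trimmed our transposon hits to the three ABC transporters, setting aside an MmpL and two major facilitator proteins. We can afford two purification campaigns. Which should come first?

Restore all six candidates before purifying anything. A CCCP dose that raises ethidium can leave another substrate of a proton-driven pump unchanged, so your null does not favor ATP-driven exporters. You may have discarded the protein you want.

Let genetics choose the target.

1. Deplete each candidate by inducible CRISPR interference for 18–24 hours and confirm sensitization. Include a non-targeting guide and related transporters that were not hits.
2. Fix half of each culture in 4% paraformaldehyde for one hour, which stops pumping but preserves gross envelope defects. Check fixation with ethidium, using 2%. CCCP should raise the dye only in live cells, and a known wall defect should raise it in both.
3. Measure chloramphenicol per unit of optical density, and divide depleted by undepleted accumulation separately for live and fixed cells. A reproducible ratio above one only in live cells suggests efflux. A rise in both suggests leakiness.
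4. Restore a guide-resistant gene with its operon partner, alongside a similarly expressed inactive mutant.

Purify a candidate whose active version alone lowers accumulation. Direct transport will still need demonstrating.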